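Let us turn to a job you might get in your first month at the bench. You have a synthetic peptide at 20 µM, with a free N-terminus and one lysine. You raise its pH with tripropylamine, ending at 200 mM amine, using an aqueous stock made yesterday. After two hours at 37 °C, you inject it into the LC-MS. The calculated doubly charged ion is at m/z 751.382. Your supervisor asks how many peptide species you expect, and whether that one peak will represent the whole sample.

Most of you will say one species, since tertiary amines should leave peptides alone. But you must allow for two. Trialkylamines can carry aldehydes that form Schiff bases with peptide N-termini. Fresh bottles, distillation and dry solvent do not guarantee protection, nor does mild pH, and wet stocks may worsen with age.

First, multiply the amine concentration by its aldehyde fraction. Taking a rough, indirect figure of 0.05–0.07% for tripropylamine, you have 100–140 µM propionaldehyde. That exceeds your peptide severalfold, which signals risk without predicting yield.

Second, look for the adduct beside the unmodified peptide. Trimethylamine gives +12.000 Da, triethylamine +26.016 and tripropylamine +40.031. Divide by the charge, and yours belongs at m/z 771.398. In a database search, make this a variable N-terminal modification.

Third, confirm the accurate mass and fragment the ion. The b ions should move while the y ions stay put. Lysine could react too, although the N-terminus is the likelier site.

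Fourth, and this matters most, trap the aldehyde beforehand. Mix n-propylamine into the tripropylamine solution at 7–9 mol%, which corresponds to 14–18 mM in your final mixture. Wait 20 minutes at room temperature before it meets the peptide. If you plan to use an amine-reactive label, consider another base, because propylamine will compete for it.

Fifth, run peptide without tripropylamine, with untreated reagent and with pretreated reagent. You should see the adduct only in the second. Peptide spiked with authentic propionaldehyde is your positive control.

Sixth, if you want to examine the bottle, use headspace GC-MS. Proton NMR can miss these traces, and Schiff's color test is pH-sensitive and only qualitative.

How much adduct will you get? The firm evidence is limited to a few peptides in molar amine, so yours may be minor. Workup can reverse some, though adducts can survive acidic LC-MS. Measure it before letting one peak stand for everything.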